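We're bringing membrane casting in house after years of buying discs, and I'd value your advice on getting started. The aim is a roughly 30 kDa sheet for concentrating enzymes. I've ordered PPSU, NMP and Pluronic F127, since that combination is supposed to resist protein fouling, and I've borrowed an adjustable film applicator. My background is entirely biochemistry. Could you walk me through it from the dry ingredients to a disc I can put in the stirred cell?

You'll spread a polymer solution on glass and solidify it in water. I'd start with 18% PPSU, 3% F127 and 79% NMP by weight. NMP is a reproductive toxicant, so use a fume hood and butyl gloves, and collect the bath as waste.

- Dry PPSU overnight at 120 °C and F127 under vacuum at room temperature.
- For 50 g, dissolve 1.5 g F127 in 39.5 g NMP, then gradually add 9 g PPSU. Stir sealed at 60 °C until clear, usually overnight.
- Stand it overnight at room temperature to lose bubbles. If it's cloudy, suspect moisture, excess heat or too much F127.
- Draw it across clean glass with a 200 µm gap. Casting on taped polyester nonwoven gives tougher discs.
- Immediately slide the plate into 2 L of room temperature deionised water.
- After ten minutes, transfer the sheet to fresh water for 24 hours, changing it three times.
- Punch discs and store them wet at 4 °C, as drying collapses the pores.

Mount the shiny, air-facing side towards the sample and flush at 2 bar until flux steadies. At 1 bar, aim for over 95% BSA retention, with lysozyme mostly passing in salty buffer, then check your enzyme's activity recovery.

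The cutoff will need tuning, so cast 16 and 20% PPSU alongside. More polymer gives tighter, slower membranes.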